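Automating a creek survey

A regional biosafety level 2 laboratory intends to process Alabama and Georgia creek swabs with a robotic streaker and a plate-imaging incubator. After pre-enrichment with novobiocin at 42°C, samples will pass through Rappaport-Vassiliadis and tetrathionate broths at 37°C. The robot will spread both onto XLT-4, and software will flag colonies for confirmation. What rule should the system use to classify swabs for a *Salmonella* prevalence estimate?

Each image records only what grew out of a broth. With southeastern US creek swabs enriched this way, both broths miss some *Salmonella*, at a cost that can exceed a fifth of positives. A camera cannot find colonies that never formed.

Have the robot also streak each pre-enrichment onto XLT-4 on the day the broths are inoculated. Incubate at 37°C for 24–48 hours, then purify flagged colonies and confirm them serologically. Program the system to accept any confirmed isolate as positive, and to release a negative only when all three plates yield none.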